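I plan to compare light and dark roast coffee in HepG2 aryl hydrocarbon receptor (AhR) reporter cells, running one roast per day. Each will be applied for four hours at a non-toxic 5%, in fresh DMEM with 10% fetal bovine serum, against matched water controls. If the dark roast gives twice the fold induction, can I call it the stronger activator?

Best answer: Most people would ask whether coffee kills the cells, but your dose is non-toxic. I'd look instead at your blank, which you count as untreated because you add only water. Surroundings can provide what an experimenter withholds, in amounts nobody controls. "Unfed" tadpoles in apparently clean water can still fill their guts, possibly with microbes or debris.

Your cells get their unplanned helping from DMEM, which activates AhR. That depresses each day's ratio by a different amount, so a twofold gap could come entirely from the denominators.

DMEM can give around 200–300 times the signal of phosphate-buffered saline (PBS), despite dark storage. Fetal serum removes anywhere from a third to nearly all of that, even between identical runs. Put both roasts on one plate, rinse off the medium, and expose triplicates for four hours in warm calcium- and magnesium-free PBS, with matched water. Then repeat in pure adult human serum. The fluid can reverse a ranking, so call a roast stronger only in the fluid where you showed it.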